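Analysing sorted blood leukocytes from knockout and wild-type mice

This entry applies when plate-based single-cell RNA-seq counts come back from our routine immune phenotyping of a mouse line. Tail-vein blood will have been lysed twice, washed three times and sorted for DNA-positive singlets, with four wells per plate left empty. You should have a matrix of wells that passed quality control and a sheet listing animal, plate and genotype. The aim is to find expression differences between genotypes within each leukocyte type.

Plan for haemoglobin transcripts in about two-fifths of passing wells, occasionally at very high abundance. The sort confirms a nucleus but cannot rule out a small red cell or reticulocyte beside it, and the leukocyte carries the well through quality control. Testing genotype alone can therefore confuse uneven carryover with a phenotype.

1. Score all wells. Average log(normalised counts per million + 1) over Hba-a1, Hba-a2, Hbb-bs and Hbb-bt, because red-cell mRNA is mostly globin. Record globin counts divided by total counts to show how much of each library it occupies.
2. Inspect histograms of the score and each gene. Separate peaks above zero, with the genes rising in concert, suggest co-sorted cells. A uniform signal extending to the empty wells suggests ambient RNA.
3. Set tiers at the valleys afresh for each dataset, since depth and scaling shift the peaks. Where valleys are absent, use the continuous score. Treat tiers as categories, because it is unconfirmed whether they reflect the number or the maturity of red cells.
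4. Preserve wells with clear leukocyte markers and sufficient non-globin depth. Globin alone is no reason to call a cell erythroid, and blanket removal would waste much of the run.
5. Add tier as a covariate to every test of differential expression or detected gene number. This is the central step, because reads spent on globin can bias both outcomes.
6. Tabulate tiers by animal, plate and genotype to uncover confounding. Verify that clusters do not mirror tiers and that genotype effects remain in globin-free wells, as the benefit of adjustment has not been quantified.

The frequency above is only a provisional guide, so record the value for your run. Before a large sort, consider a Ter119 exclusion gate, and pilot it because its benefit here is untested. Do not use this procedure when erythroid cells are the target. Droplet-based libraries usually call for ambient RNA correction instead.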